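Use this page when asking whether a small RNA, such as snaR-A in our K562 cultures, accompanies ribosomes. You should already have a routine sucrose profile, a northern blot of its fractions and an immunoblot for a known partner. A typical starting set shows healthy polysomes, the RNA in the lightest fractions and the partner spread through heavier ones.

1. Fix cells with 0, 0.5, 1, 2 and 3% formaldehyde for 10 minutes at room temperature, then quench with glycine. Labile RNAs can detach under native or mild conditions.
2. Sonicate in lysis buffer on ice, because fixed cells resist opening and their polysomes survive it.
3. Run gradients, reverse the cross-links and divide target signal from 40S downward by its total to measure retention.
4. Choose the plateau, or the strongest dose that still lyses well, accepting broader peaks. Expect roughly 2%, but always titrate, since supporting evidence is limited.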